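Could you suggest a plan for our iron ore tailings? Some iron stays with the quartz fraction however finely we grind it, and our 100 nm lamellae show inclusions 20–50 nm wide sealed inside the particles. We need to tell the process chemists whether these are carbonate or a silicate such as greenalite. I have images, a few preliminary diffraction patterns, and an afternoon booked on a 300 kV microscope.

Quartz reflections fade faster under a 200–300 kV beam than those of enclosed siderite or greenalite. Use that, since simply ignoring them leaves misleading double-diffraction spots. The behaviour is known only from practice on chert, so check a disposable inclusion first. Illuminate each inclusion and its surroundings, short of full focus, until all quartz in the aperture is amorphous and only the inclusion gives sharp spots. Then take your patterns. Siderite shows 3.59, 2.79, 2.35 and 1.73 Å. For greenalite, tilt edge-on and require the 7.2 Å basal repeat plus the approximately 23 Å superlattice.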